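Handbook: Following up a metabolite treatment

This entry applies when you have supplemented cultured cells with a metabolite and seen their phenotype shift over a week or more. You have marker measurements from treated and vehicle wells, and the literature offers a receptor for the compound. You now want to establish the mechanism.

Cells have had days to turn your compound into something else, so a receptor experiment alone may credit the wrong molecule.

1. Compare vehicle, the compound and its downstream products at equal, tissue-relevant doses, early and late. A mediator should act sooner than its precursor.
2. Measure products in cells and medium by mass spectrometry, because their appearance sets your endpoints.
3. Run vehicle, precursor and candidate product with and without a block of the converting enzyme, verifying that product levels drop. This step decides the question, since a required conversion means the precursor fails while the product still works.
4. Add a functional assay, because markers can move without changing behavior.
5. Only then probe the active molecule's receptor. Agonists should mimic it, and antagonists or knockdown should remove its effect.

For example, kynurenine's slow induction of macrophage CD206 is probably due to quinolinate, acting through NMDA receptors, Foxo1 and PPARγ. That receptor assignment rests mainly on drugs, so check it by knockdown. If no product forms, or the response survives a verified block, pursue direct signaling or another branch.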